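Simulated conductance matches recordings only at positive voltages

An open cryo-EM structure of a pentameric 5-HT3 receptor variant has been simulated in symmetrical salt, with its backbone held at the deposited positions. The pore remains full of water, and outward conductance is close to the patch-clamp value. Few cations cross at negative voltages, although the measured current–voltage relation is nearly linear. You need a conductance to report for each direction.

The likely cause lies outside the pore. Your restraints may be preserving narrow extracellular fenestrations that limit the supply of incoming ions. Longer runs under the same restraints cannot widen them.

Remove the backbone restraints gradually, turn off the voltage, and run roughly four 1 µs replicates with the agonist weakly tethered. After domain RMSDs, hydration and entrance radii settle, select two or more typical snapshots with open, hydrated pores, without reference to their currents. Restrain each backbone to its new coordinates at 5 kcal/mol/Å².

Repeat the series at 0, ±100 and ±250 mV, using at least three 150 ns runs per voltage. Compare each directional slope, and their ratio, with experiment and your original results. Inward conductance may rise severalfold, but outward conductance can become too high. Evidence for the fix is limited to very few structures.

If asymmetry persists, sort ions by lateral or apical entry and simulate the transmembrane domain alone. A linear response implicates the removed domains, although that construct overestimates conductance.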